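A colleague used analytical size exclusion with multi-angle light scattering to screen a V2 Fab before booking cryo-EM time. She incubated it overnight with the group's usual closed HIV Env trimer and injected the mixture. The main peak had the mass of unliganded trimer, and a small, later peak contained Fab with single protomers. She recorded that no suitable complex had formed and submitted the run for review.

Repeat the run with an otherwise stabilized N156Q trimer that keeps N160, provided N156 loss improves this antibody's neutralization. Losing that glycan loosens the apex and may permit binding to intact, occluded-open trimers. Closed trimers can conceal an epitope that stray protomers display, so the late peak does not prove disruption. Certain N156 mutants show weak PGT145 binding and more non-native particles, so test binding before using that resin and inspect trimer integrity by EM before Fab addition. The precedent is slim, so compare against the parent and consider another strain if needed.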